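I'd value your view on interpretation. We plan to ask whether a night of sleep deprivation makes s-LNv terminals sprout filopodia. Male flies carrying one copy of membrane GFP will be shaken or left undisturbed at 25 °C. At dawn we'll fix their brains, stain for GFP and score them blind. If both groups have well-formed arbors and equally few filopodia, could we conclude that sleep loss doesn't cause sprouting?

You would be drawing a negative conclusion about something fragile after processing it. When preparation removes the feature being counted, unlike samples converge near zero, however healthy their larger parts appear. Here fixation comes between any sprouting and your count, so even a strong response to sleep loss could read as none.

Living s-LNv boutons have many thin filopodia that are lost on fixation, probably because such slender membranes are poorly stabilised. Your result would leave the question open. Count them by native GFP in unfixed brains instead, dissecting singly in saline and finishing each within about 15 minutes. Alternate deprived and rested flies within a narrow dawn window, over several days. Keep your matched reporter and temperature, as either may influence remodelling, and compare filopodia per bouton with each brain as one replicate.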